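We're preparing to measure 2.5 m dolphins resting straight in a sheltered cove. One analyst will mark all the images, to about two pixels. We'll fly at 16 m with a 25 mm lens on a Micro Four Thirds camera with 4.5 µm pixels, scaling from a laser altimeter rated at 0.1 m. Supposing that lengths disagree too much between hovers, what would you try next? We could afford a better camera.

Many would suspect differences between observers, but you have only one. Consider instead that your calculation multiplies a finely measured quantity by a more coarsely measured one. The factor with the worse relative error governs such a product, and a distance with a steady absolute error gets relatively worse as it shortens.

Your fine factor is the pixel count. A dolphin will span nearly 870 pixels, so marking contributes about 0.2%. Your coarse one is height, which contributes 0.6% even if the laser meets its rating. A better camera would spend your money on the lesser term, and flying lower would enlarge the greater.

I would go up to 45 m. With equipment like yours, straight dolphins measure two to three times more precisely from 40–50 m than from 16 m, with comparable mean accuracy. The likely explanation is an effective height error of 0.3–0.4 m, from tilt and misreadings over water. That is inferred from few animals, so estimate your own.

After calibrating the lens, correcting for tilt and smoothing the log, measure a float of known length in separate hovers at several heights. Fit CV² = (s/H)² + (kpH/(fL))² + c², where CV is relative standard deviation, H is height, s is effective height error, k is marking error in pixels, p is pixel pitch, f is focal length, L is target length and c is height-independent variation. Keep all lengths in metres. Then fly near √(Lfs/(kp)), within your permitted and tested range. For your dolphins, s = 0.35 m would put you at 49 m.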